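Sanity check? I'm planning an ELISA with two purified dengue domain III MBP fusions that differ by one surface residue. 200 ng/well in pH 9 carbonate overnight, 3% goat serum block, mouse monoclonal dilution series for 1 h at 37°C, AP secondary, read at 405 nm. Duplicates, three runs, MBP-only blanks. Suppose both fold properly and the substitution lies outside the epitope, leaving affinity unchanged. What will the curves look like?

The detail worth noticing is that you are coating directly, so the comparison assumes that both proteins adsorb to the plastic about equally. If one coated less well, it would give a lower plateau that could be mistaken for weaker recognition.

For that to matter, one residue would have to change the adsorption of the whole fusion appreciably. Each protein is roughly 54 kDa, of which about four-fifths is identical MBP, and passive adsorption relies on many contacts across the surface. Both are folded, purified and applied at the same mass in the same buffer overnight. Even a charge substitution should make little difference under those conditions, so I would not expect unequal coating to separate the curves.

You should get two essentially superimposable curves. Plotted as absorbance at 405 nm against log antibody concentration, each will be sigmoidal, starting near background, rising over the same concentration range and reaching about the same plateau, provided your dilution series extends far enough. Their half-maximal concentrations should agree within ordinary assay scatter, with no consistent shift across the three runs. The MBP-only wells should stay near background, perhaps creeping up at the highest antibody concentrations.

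Absolute absorbance will vary between runs with development time, so compare the two proteins on the same plate. Matching curves are just what a substitution outside the epitope should give.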